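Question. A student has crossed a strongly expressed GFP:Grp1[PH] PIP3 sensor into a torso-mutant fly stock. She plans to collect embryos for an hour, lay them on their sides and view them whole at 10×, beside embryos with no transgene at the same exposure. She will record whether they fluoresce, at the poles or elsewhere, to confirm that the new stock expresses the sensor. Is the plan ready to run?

Model answer. A plentiful probe is being viewed after removal of the signal that normally recruits it. Such a probe may keep a pattern that no longer reflects its target. Without Torso, this one stays bright at the poles, possibly by binding other lipids, so whole-embryo views can hide a fall in PIP3.

That error requires someone to infer the amount of lipid from the fluorescence. This student is asking only whether the fluorescent protein is present. Sensor bound to PIP3, bound to another lipid or free in the cytoplasm is equally good evidence of expression. Polar enrichment may well persist or spread in her embryos, but it cannot produce GFP in a stock that makes none.

The plan is ready. She should photograph both groups at matched settings, and accept the stock if its embryos are clearly brighter than the yolk autofluorescence of the controls.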